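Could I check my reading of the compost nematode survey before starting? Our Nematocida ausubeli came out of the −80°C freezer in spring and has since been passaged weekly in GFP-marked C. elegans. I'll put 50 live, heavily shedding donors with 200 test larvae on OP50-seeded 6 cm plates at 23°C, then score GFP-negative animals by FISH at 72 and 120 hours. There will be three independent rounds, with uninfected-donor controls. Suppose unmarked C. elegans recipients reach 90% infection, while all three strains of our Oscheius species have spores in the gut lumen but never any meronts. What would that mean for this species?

The comparison rests on your Oscheius meeting the same challenge as the C. elegans recipients, so exposure is the first thing to consider. A different species might feed elsewhere on the lawn, or have a mouth that admits fewer spores. Spores in the gut lumen answer that directly, though, and 90% infection in recipients housed with equivalent donors shows that the material being shed is infectious. The plates may get crowded as donors reproduce, but the worms have evidently swallowed the parasite regardless.

Detection could also vary between species, since cuticles differ in how readily they admit a probe. However, fixed nematodes are generally accessible to these short ribosomal probes, and meronts are large, ribosome-rich targets that stain more easily than walled spores. If your FISH reaches spores in the lumen, it should reach meronts in the surrounding cells. As for timing, 72 and 120 hours at 23°C allow ample development, and continued shedding means that even a slow infection has repeated chances to appear. You could miss sporoplasms that enter and are quickly destroyed, but that would still be a failure to establish.

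The parasite's history is the other consideration. Weekly passage in C. elegans might favour variants suited to that host. Still, some months of maintenance in a host it naturally infects is unlikely to erase an existing ability to infect another so completely that no meront appears in any of three strains. It is a reason to name the isolate in your conclusion, without any need to rederive the stock.

I would read that outcome as good evidence that your Oscheius species is resistant to this N. ausubeli isolate under these conditions: it ingests spores but does not support intracellular growth. Agreement across three strains and three rounds makes me quite confident, although it leaves open whether the block lies at spore firing, entry or early survival, and says nothing about other microsporidia. Go ahead with the survey as you have designed it.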